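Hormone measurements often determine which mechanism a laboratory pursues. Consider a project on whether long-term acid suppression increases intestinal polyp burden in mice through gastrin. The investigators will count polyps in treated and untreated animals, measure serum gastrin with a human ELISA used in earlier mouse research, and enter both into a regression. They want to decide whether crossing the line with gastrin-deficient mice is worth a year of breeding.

A regression cannot recover differences that the assay never registered. At least one human gastrin ELISA reportedly leaves known high-gastrin mice indistinguishable from controls, despite prior use in the species.

The investigators should therefore assay such animals, for instance Kcnq1 knockouts, and their controls alongside the polyp cohort, with uniform fasting and cold processing. Separation of the expected size supports using the readings. Without it, an absent association is uninformative, and the breeding decision should wait for remeasurement by a mouse-validated method such as radioimmunoassay.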